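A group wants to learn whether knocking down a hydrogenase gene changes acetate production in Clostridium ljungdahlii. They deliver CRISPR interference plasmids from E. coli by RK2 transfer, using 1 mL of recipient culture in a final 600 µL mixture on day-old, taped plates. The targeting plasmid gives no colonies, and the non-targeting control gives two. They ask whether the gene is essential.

Question 1: Do these counts show essentiality?

No. Even the control barely transfers. Wet matings yield poorly, probably through weak cell contact, and these contain few recipients.

Question 2: What should change?

Dry plates unsealed at 37 °C for one to two days, then make them anaerobic. Concentrate 40 mL of each partner into about 100 µL altogether, spread it, and let it dry completely during anaerobic mating, untaped.

Question 3: When would missing colonies become informative?

They matter once parallel controls reliably yield plenty. Check that directly, because the size of the drying benefit is uncertain.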